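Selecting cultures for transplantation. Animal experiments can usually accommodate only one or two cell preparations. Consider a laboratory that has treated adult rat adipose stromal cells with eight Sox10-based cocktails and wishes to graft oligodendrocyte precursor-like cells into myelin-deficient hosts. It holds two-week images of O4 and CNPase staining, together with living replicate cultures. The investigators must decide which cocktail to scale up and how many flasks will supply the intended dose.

Both decisions require a trustworthy count of converted cells. Sox10 alone yields proliferating, O4-positive cells, while CNPase, O1, MBP and MOG are detectable before treatment. These stains would inflate the usable yield. Myelin-associated glycoprotein (MAG) is initially absent and appears early in conversion, which first becomes visible at three to four weeks. At four and six weeks, therefore, rank cocktails against Sox10 alone by the fraction of cells that are small-bodied, branched and MAG-positive above vector-only background. Multiply that fraction by cells per flask to estimate yield, and confirm axon ensheathment before grafting.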